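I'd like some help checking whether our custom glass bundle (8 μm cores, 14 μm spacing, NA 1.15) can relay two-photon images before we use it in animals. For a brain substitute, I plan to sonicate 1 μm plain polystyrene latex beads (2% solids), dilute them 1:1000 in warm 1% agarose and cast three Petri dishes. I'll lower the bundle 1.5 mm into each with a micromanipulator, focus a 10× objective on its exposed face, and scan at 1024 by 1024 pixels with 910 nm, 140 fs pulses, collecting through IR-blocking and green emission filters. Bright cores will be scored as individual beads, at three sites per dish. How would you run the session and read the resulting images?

Bright cores would normally suggest beads near the tip, but plain polystyrene contains no dye and should give essentially no green two-photon fluorescence at 910 nm. Any spots would more likely be glass luminescence, dirt or laser leakage, and a dark image would say nothing about the bundle.

Substitute yellow-green fluorescent beads, confirm their signal without the bundle, and cast a bead-free dish too. At identical power and gain, image the blank and your nine sites. Real bead signals should change cores when you reposition the tip and scale roughly with power squared, whereas bundle artifacts stay with the same cores. With the plain beads, bright cores cannot be scored as beads.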